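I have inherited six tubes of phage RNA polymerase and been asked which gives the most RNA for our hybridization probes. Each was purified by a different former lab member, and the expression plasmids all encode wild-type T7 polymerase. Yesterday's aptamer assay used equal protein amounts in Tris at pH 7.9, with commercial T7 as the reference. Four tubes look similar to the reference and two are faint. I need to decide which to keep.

Most people would rank the tubes by blank-subtracted signal relative to the reference, and that is right here. With uncharacterized polymerases from phage genomes, I would first include pH 6.5, because some peak there and look severalfold weaker in T7 buffer. But these tubes all contain T7 itself, which this buffer suits. Their differences reflect preparation or storage, and there is no unknown pH optimum to find. I will rank them at 7.9, check probe length on a denaturing gel, and keep the strong preparations that make intact RNA.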